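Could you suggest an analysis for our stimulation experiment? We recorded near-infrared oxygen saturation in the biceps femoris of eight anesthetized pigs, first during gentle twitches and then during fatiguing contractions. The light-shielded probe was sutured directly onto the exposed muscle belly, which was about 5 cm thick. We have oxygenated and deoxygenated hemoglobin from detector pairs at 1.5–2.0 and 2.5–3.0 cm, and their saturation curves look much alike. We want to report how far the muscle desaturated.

You can analyze these as ordinary muscle recordings. Matching curves can mislead when a probe sits on skin, because subcutaneous fat lies within the volume sampled by both pairs and can blunt both falls similarly. That setting calls for relating each subject's fall to adipose thickness. Your probe sat on the muscle itself, so there was no overlying fat to dilute the signal and no thickness to adjust for.

1. Inspect the traces for movement artifacts or loss of contact, especially when stimulation begins.
2. For each pair, calculate SmO2 = 100 × HbO/(HbO + HbR), where HbO and HbR are the oxygenated and deoxygenated signals, including myoglobin.
3. Using the same averaging windows in every pig, subtract the value at fatigue from the value during gentle twitches.
4. Report the mean fall and its confidence interval for each pair, treating the animal as the unit of analysis.
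5. Give the paired difference between the two falls to show how much separation mattered.

State the probe placement in your methods, and describe the result as desaturation of the sampled muscle.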